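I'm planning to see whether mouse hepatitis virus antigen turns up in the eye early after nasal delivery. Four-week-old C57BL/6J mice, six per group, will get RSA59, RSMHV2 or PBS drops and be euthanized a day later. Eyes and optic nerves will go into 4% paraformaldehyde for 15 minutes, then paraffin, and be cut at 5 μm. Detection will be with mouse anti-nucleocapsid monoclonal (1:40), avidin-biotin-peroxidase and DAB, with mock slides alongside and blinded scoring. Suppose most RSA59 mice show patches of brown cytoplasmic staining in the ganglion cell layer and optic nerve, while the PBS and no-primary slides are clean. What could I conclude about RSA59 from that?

Let's start with what could make the staining mislead us. Fifteen minutes is short fixation for a whole eye, and paraffin processing can compromise epitopes, so we could miss antigen that is present. That would matter for a blank retina, including in the RSMHV2 group. Here, though, we have signal in most RSA59 mice. Poor sensitivity could make us underestimate its extent, but wouldn't explain those patches.

Could the brown be something else? We're using a mouse antibody on mouse tissue, with biotin and peroxidase detection, so endogenous IgG, biotin and peroxidase are all candidates. Clean no-primary slides, provided they include infected tissue, argue strongly against all three. Clean PBS slides given the full stain argue against the primary binding normal retina or poorly fixed tissue. We would need a cross-reacting target or antibody stickiness that appears only after infection, within one day, in these particular cells. That is unlikely, although an isotype control on adjacent sections would be an easy check.

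Then we ask how much nucleocapsid tells us. One day is quick, and the protein could come from the inoculum or from new synthesis. Distinct cytoplasmic staining deep in the eye fits infected cells better than stray droplets on its surface, but antigen alone doesn't demonstrate infectious progeny or reveal the route taken.

So we can reasonably conclude that RSA59 nucleocapsid antigen is present in the ganglion cell layer and optic nerve of most mice by one day after nasal delivery, consistent with early infection there. We would need subgenomic RNA or infectious virus measurements to establish replication, and co-staining to identify the cells as ganglion neurons. Whether it arrived along nerves or through blood remains open.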